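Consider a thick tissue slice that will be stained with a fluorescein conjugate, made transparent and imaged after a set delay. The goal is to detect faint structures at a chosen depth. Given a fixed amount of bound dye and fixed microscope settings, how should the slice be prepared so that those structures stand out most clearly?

Choosing RIMS for transparency alone wrongly assumes that dye brightness stays constant. Roughly, signal equals bound dye × brightness per molecule × light transmission. Iohexol improves transmission but lowers fluorescein's brightness.

It follows that other solutes should supply part of the refractive index. OPTIClear does this, leaving a smaller brightness penalty. Because transmission and background also vary, the winner in a given tissue has to be measured.

Image spare slices in both media at identical settings, at the intended depth and delay. Take OPTIClear if signal divided by background increases, and otherwise keep RIMS.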